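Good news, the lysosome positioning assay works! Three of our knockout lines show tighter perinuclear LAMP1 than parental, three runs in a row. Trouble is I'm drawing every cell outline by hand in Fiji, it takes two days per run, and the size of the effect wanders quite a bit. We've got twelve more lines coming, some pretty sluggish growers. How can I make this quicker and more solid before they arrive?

I'd automate the outlines with Cellpose and do the measurements in CellProfiler. Add a nuclear dye and a whole-cell stain, such as HCS CellMask or phalloidin, so that segmentation is independent of LAMP1. Your hand-drawn outlines give you a ready test set: check that the pipeline recovers your three hits, then freeze the settings. If you'd rather stay in Fiji, a nucleus-seeded watershed in MorphoLibJ works for well-separated cells.

Use one readout, such as the fraction of background-subtracted LAMP1 in the inner third of the distance from nuclear edge to cell edge. Exclude mitotic and border cells, and record cell area, because smaller or rounder cells can look perinuclear without any transport defect.

Much of the wandering probably comes from density and feeding, since lysosome position responds to nutrients and pH. Aim for 50 to 60% confluence, and give fresh medium two hours before fixing. Seed sluggish lines more heavily so that all spend equal time on the glass.

A glass-bottomed 96-well plate with automated imaging would take every line in triplicate. Include parental and one established hit on each plate, measure a couple of hundred cells per line, and treat three independent runs as your replicates, comparing with parental within each. Pilot this now on your current lines, and confirm hits by rescue or a second clone.

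Slow growth itself may or may not shift lysosomes in your cells, so check any sluggish hit beside two knockouts in unrelated pathways with similar doubling times. If those look like parental, slow growth alone doesn't explain the hit. If they cluster too, a specific positioning role is unproven.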